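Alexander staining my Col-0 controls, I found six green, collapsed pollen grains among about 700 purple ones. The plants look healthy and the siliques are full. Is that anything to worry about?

No, that's a normal result. Six out of about 700 is just under 1% aborted pollen, and healthy Col-0 routinely produces a few dead grains. With full siliques as well, you have a good control and can carry on. The green grains also show that your stain is distinguishing empty pollen walls from grains with cytoplasm.

Record the count as your baseline and score the other genotypes the same way, using flowers at the same stage from plants grown alongside the controls. A few hundred grains from each of three to five plants is usually enough to show a clear defect. Calculate the percentage for each plant, since the plant is your replicate, and include the edges of the coverslip when counting, because light, collapsed grains can drift there.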